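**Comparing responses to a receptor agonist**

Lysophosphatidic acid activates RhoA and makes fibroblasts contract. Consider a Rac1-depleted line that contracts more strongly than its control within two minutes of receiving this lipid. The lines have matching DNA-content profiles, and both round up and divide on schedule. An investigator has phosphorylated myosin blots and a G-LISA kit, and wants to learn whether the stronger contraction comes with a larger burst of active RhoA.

The design depends on when the phenotype appears. Had these cells rounded poorly or mistimed mitosis, they would need to be assayed in synchronized fractions, because a mixed lysate can conceal activity restricted to G2. Here division is normal, and the difference follows within minutes of a stimulus delivered to the whole dish. An ordinary stimulation time course is therefore appropriate.

Plate both lines to reach equal density, and serum-starve them identically to lower basal activity. Add the agonist to separate dishes and harvest at, for example, one, two, five and ten minutes, including vehicle controls. Timing deserves the greatest care, because the response is brief. Stagger the additions so that each dish can be lysed on ice exactly when due.

Assay equal amounts of protein, subtract the blank, and check total RhoA by blotting. Plot baseline and stimulated values for both lines from at least three independent experiments. A higher peak in the depleted line supports stronger RhoA activation, whereas overlapping curves direct attention to other regulators of myosin.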